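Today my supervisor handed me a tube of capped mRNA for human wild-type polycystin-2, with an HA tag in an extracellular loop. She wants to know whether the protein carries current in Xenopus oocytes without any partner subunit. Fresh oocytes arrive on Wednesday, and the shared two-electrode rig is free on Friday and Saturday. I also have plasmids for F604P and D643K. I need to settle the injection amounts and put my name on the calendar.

I should inject 90 ng per cell and reserve the rig for the Wednesday after, which is day 7. Friday or Saturday would invite a false negative, as this dose can remain undetectable through day 5 and then give measurable current.

F604P cannot answer her question sooner. Besides gating differently, it can lose inward current with polycystin-1 where wild type gains it. If I include it, I will use 30 ng, since 60 ng can kill most cells.

I will inject generous extras and keep them shaking, as in the one laboratory these conditions come from. Day 7 is not a proven optimum, so I will add 30, 60 and 120 ng groups and an earlier look on day 5.

My bath will be buffered 100 mM NaCl with calcium omitted. I will run 400 ms steps from −100 to +100 mV, holding at −50 mV. To count as real, the current must exceed that of week-old water-injected cells and fall with D643K co-injected 1:1. HA staining of unpermeabilized oocytes will check surface delivery.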